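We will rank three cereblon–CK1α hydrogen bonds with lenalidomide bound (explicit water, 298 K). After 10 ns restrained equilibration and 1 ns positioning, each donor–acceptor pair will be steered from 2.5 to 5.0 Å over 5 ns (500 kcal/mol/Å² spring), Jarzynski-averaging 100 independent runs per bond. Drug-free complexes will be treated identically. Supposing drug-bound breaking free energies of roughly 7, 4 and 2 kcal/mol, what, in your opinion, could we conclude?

The first thing I would compare is the pulling rate with the relaxation of the surroundings. You move 0.5 Å per nanosecond, whereas water reorients and replaces hydrogen bonds in roughly picoseconds to tens of picoseconds, so it has ample opportunity to solvate the opening contact. Loop motions can be slower, and Jarzynski averaging overestimates the free energy if rare low-work paths are missed. With 100 runs, a work spread of around 1 kcal/mol gives a bias of roughly a tenth of a kcal/mol. Erasing your smallest gap of 2 kcal/mol would take a spread approaching 3 kcal/mol, mainly affecting one bond. That seems unlikely for so short and slow a pull, and your work distributions should show it.

The spring allows fluctuations of only about 0.03 Å, so the distance will follow its target closely. It also means that you really start at 2.5 Å, compressed relative to the usual minimum near 2.9 Å, at a cost of roughly 1 to 3 kcal/mol. That offset should be similar for similar bonds, and measuring from each profile's minimum removes it.

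Finally, each value includes any strain on neighbouring contacts and any compensation by water. This is appropriate for ranking bonds in their actual setting, although the values cannot be added to give a binding energy.

I would conclude that, with lenalidomide bound, the three contacts rank in the order given, with one strong, one intermediate and one fairly labile. The gaps are about five and three times the thermal energy and should be resolvable with this protocol. What lenalidomide contributes then comes from subtracting the matching drug-free value for each bond, since the strongest bond need not be the one the drug stabilises most.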